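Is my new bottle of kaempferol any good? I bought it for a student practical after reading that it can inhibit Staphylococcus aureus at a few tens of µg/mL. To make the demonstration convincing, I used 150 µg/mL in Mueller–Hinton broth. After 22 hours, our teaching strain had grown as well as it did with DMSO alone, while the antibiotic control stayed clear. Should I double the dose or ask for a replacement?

**Best answer:** Try a dilution series before blaming the bottle, because your generous dose may have been too high. Kaempferol is among the flavonols that can lose their overnight effect at only two to four times the minimum inhibitory concentration (MIC). Precipitation or aggregation might explain this, but the cause is unsettled. Your result does not show that the MIC exceeds 150.

1. Prepare twofold dilutions covering 8–512 µg/mL, all with equal DMSO.
2. Make matching wells without bacteria, so that you can distinguish precipitate from growth.
3. Examine the entire row, even when the strongest well is cloudy.
4. Record the lowest concentration that repeatedly prevents growth and any higher ones that fail.
5. If growth returns at higher doses, repeat with OD600 readings every hour for a day. This also reveals inhibition that wears off before morning.

Do this on your teaching strain before class. Findings vary among labs, and kaempferol sometimes gives no MIC at all. If you switch compounds, run the whole range again. Myricetin, for example, can need more and can kill at high concentrations without regrowth.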